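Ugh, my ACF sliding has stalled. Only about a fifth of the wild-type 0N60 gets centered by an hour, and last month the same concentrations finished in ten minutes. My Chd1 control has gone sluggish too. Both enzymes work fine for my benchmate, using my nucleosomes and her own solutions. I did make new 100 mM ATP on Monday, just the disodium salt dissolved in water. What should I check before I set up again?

My best bet is that the new ATP is acidifying your reactions. The disodium salt at 100 mM in water sits around pH 3, and a few millimolar can overwhelm a lightly buffered reaction. Your benchmate's result clears the enzymes and nucleosomes, so check your solutions in this order:

1. Check the pH. Spot the stock on pH paper, then compare complete mock reactions made with your ATP and hers. If the stock is acidic, remake it, since ATP also hydrolyzes faster in acid. Dissolve it in about 70% of the final volume on ice, bring it to pH 7.0 to 7.5 with NaOH (roughly two equivalents, added slowly near the end), and top up. Freeze small aliquots at −20 or −80 °C.

2. Check the ATP concentration and quality. A 1:2,000 dilution of 100 mM should give an A260 of about 0.77 in a 1 cm path. Absorbance cannot distinguish ATP from ADP, so use a fresh bottle if the powder is old or damp.

3. Check the magnesium. ATP binds it about one to one, so an overly strong ATP stock or a magnesium error can leave too little free. Aim for 1 to 3 mM MgCl2 above the ATP concentration.

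4. Check anything else you have remade, especially the buffer's pH and salt. If you use an ATP regeneration system, try fresh components.

The quickest way to settle it is four ACF reactions: your buffer with your ATP, yours with her ATP, hers with your ATP, and hers with her ATP. Sample at 2, 10 and 30 minutes and run them on one gel. If the slowness follows your ATP, replace it, and if it follows your buffer, remake that. If all four are slow, compare your water, tubes and enzyme dilution routine with hers.

If you need data today, borrow her solutions, and confirm that centering finishes in ten minutes again before using any precious samples.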